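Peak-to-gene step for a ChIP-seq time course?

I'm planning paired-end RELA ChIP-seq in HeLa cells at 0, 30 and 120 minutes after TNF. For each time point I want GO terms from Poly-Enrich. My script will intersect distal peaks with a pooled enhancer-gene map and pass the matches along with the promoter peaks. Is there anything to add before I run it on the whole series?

Best answer: Add a branch for the peaks that don't match. At each time point, send peaks more than 5 kb from a transcription start site to their linked genes, and send those without a link to the gene whose start is closest. Promoter peaks go to their closest gene too. Enhancer maps gain a significant edge over ordinary nearest-gene assignment only with that extra branch, and with it most of them do. Don't also stretch enhancers to 1 kb to get more matches, as that does damage much more often than good.

Why would peaks with no supported link improve anything? Probably because link catalogs have gaps, so a match-only filter throws out real regulatory binding. The benefit might also come just from having more peaks in the test, which is why you shouldn't call those nearby genes confirmed RELA targets.

For your series, leave the enhancer coordinates alone, add the nearest-gene branch, and apply the same rule at all three times.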